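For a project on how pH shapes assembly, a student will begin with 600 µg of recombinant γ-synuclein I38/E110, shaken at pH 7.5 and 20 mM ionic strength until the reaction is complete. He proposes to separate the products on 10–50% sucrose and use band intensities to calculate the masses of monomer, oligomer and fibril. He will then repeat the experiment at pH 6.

Why will his first fibril mass be too large?

Oligomers in this reaction finish in the 50% layer together with fibrils. Either high density or their size and shape over a lengthy run could explain this, with neither the clear favourite. Roughly 200 µg of his protein will be non-pelleting material that passes for fibril.

How can he obtain the three masses?

After reserving a reference aliquot, he pellets in buffer (100,000g, 30 minutes) and measures the supernatant's share, s. He promptly runs that liquid on the gradient (113,000g, 4 hours) beside monomer and fibril controls, checks recovery, and finds the monomer zone's share, m. Multiplying 600 µg by s × m, s × (1 − m) and 1 − s estimates monomer, oligomer and pelletable aggregate respectively. Negative-stain microscopy of the deepest fraction checks for possible fibril fragments, which would mean revalidating the pelleting.

What should he do at pH 6?

The overlap may persist, so he should measure pelleting and compare gradients of one reaction's supernatant and unspun aliquot. He should keep both stages unless the supernatant puts nothing in the 50% layer.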